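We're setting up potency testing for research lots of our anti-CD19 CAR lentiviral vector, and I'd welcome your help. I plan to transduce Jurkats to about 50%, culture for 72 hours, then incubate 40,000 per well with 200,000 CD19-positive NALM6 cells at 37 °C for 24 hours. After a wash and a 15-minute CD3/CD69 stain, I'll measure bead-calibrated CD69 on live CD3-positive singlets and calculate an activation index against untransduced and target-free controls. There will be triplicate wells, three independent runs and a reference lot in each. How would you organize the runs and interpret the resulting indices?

The index depends on both how many Jurkats carry the CAR and how strongly each responds. At 50% transduction, Poisson statistics give roughly 0.7 integrations per cell, so most positive cells have one or two copies and delivery is not saturated. The main interpretive risk is that adjusting every lot to 50% removes titre differences: a lot needing twice the volume could give the same index. That is appropriate for comparing CAR function, provided the required volume is reported too.

CD69 could also rise through tonic CAR signalling or CAR-independent contact with NALM6. Either would have to approach the antigen-driven response to spoil the assay, which is unlikely, and the target-free and untransduced controls measure them directly. The CD3 and singlet gates keep the excess targets and conjugates largely out of the readout.

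Finally, Jurkat responsiveness can drift between runs, which beads cannot correct. Such drift should affect test and reference lots similarly, so the reference in each run should remove most of it.

The plan can therefore proceed. Each run should start with fresh, parallel transductions of test and reference lots from single-use aliquots, using one Jurkat culture within a fixed passage range. At 72 hours, record viability, CAR-positive fraction and vector volume. Plate each lot and the untransduced cells in triplicate, both with and without NALM6, and keep staining times and gates fixed. Use the calibrated mean CD69 signal consistently, since the median of a half-responding population is unstable. Express each index as a percentage of that run's reference, then take the geometric mean across the three runs. Values near 100%, within limits set from repeated reference transductions, indicate comparable CAR function. A consistently low index at matched transduction suggests weaker CAR expression or signalling, while a normal index requiring more vector indicates lower functional titre.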